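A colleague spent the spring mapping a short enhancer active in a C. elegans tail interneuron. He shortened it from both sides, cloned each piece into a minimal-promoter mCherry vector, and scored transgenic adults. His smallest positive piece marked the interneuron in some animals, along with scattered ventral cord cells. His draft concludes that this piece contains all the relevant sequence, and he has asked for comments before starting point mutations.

Trimming to the smallest positive piece is customary, but it cannot establish that the discarded DNA is dispensable in the whole enhancer. The same piece may be silent between substituted flanks, where spacing and junctions differ. Here, the ventral cord labeling also suggests that trimming exposed a broader activity.

I would request a paired series, built from the shortest fully specific fragment: remove each flank and both together, then make the corresponding constant-length substitutions. Tabulate interneuron and other expression separately. Any conflict deserves a second replacement sequence, intermediate native endpoints, and several independent marker-bearing lines scored beside the intact control. It should not simply be blamed on a new repressor site, especially if nonoverlapping substitutions each abolish expression. How common such conflicts are is unknown.

He should also reverse the small piece, split it, and mutate it in blocks to look for orientation dependence and opposing activities. Informative mutations then need repeating in the specific fragment. For now, the draft can claim only that this piece, in isolation, drives partial, nonspecific expression.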